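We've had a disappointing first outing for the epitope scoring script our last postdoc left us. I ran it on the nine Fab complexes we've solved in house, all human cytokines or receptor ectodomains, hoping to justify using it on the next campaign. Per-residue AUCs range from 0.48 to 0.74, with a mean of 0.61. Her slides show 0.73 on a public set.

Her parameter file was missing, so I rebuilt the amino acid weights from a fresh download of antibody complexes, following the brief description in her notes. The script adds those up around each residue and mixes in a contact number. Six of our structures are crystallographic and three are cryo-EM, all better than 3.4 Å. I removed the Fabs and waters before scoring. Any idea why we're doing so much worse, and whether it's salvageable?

It's probably salvageable. My main suspect is the rebuilt weights, though nine antigens give a noisy mean. Run your version on her public set first.

1. If that also scores poorly, check whether you left buried residues out of the background. For AUC over all residues, use log-odds of epitope versus all other residues, using antigen chains only and removing redundancy. Much of the summed signal is surface versus core composition, which contact number won't fully restore. Check that high contact numbers lower the score and that your weights' scale doesn't swamp that term.

2. If you recover about 0.73, match her evaluation on your nine, especially the contact cutoff and inclusion of buried residues. Check label numbering and keep native oligomers intact.

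3. If the gap persists, your targets may be harder, or her figure optimistic.

Ask her for the original file, too. If you can't beat contact number alone, try DiscoTope 3.0 for the campaign.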